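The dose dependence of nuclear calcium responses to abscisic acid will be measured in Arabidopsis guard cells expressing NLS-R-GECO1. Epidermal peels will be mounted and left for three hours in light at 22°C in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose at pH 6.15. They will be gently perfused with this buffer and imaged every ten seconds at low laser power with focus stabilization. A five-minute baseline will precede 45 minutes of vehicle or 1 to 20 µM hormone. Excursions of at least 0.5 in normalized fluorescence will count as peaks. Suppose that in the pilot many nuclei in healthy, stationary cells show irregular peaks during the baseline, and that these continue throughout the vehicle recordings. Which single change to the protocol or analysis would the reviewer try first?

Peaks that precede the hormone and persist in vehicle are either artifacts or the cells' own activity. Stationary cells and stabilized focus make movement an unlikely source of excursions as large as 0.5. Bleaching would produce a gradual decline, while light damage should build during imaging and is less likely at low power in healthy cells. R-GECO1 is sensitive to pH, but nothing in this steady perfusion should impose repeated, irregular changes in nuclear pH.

If the transients are real, something present in both the baseline and vehicle periods may sustain them, and the buffer supplies calcium throughout. A concentration of 20 µM alongside depolarizing potassium looks too low to matter. Experimental results with this nuclear sensor indicate otherwise: guard cell nuclei can fluctuate repeatedly in full opening buffer and stay quiet when its CaCl₂ is left out. The mechanism is unknown and the evidence is narrow, but the remedy is easy to test. Removing the background is also preferable to subtracting it, since hormone responses are themselves irregular.

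The first change should be to omit CaCl₂ from the recording perfusate. Stomata should still open for three hours in the full buffer, after which baseline, vehicle and hormone are all delivered in 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15, without a chelator.

Full-length vehicle recordings with and without calcium will show whether this quiets the nuclei. Because calcium withdrawal could weaken signaling, the reviewer would also confirm that 20 µM hormone still evokes peaks before starting the dose series.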